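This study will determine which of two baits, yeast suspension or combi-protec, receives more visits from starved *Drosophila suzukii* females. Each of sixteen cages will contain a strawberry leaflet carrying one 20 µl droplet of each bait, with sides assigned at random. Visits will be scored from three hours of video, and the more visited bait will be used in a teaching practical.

The analysis will be an ordinary paired comparison. The choice of blank would matter if a bait were being judged against agar or water, since these flies engage far more with agar. Here the baits face each other, and no conclusion rests on a blank.

We will calculate yeast visits minus combi-protec visits for each cage and report the mean difference with its 95% confidence interval. If the interval excludes zero, we will select the more visited bait. Otherwise, we will report no clear preference and use the more convenient one.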